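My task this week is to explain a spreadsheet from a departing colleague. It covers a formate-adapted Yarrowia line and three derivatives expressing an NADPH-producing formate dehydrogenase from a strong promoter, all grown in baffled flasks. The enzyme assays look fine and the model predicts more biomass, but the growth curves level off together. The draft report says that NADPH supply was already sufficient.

Matching plateaus arise when an enzyme contributes nothing, but also when its help is offset by harm. With formate impeding respiration, extra NADPH might generate enough oxidants to do that.

To distinguish these, I'll give each strain either antioxidant (butylated hydroxytoluene, 10 mg/L) or matched vehicle. I'll reverse the draft's conclusion if the derivatives beat the parent under antioxidant and their biomass ratio to it is larger than under vehicle. A shared boost won't count.

This doesn't happen in every lab's strains, so I'll use an oxidant-sensitive dye to check that ours are stressed and that treatment relieves it.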